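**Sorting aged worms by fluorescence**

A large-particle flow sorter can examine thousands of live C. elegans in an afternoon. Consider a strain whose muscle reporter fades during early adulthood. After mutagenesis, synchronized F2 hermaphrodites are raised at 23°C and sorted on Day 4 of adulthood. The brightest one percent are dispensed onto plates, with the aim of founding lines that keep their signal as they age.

The usual approach is to avoid FUdR and simply mate the sorted worms, whose own sperm are largely spent. This can cost offspring, because brief FUdR exposure can increase late-life fertility after mating. Give 25 µM FUdR from 48 to 72 hours after egg preparation, then wash the worms onto seeded, drug-free plates. Sort at 144 hours and add unmutagenized Day 1 males. The evidence is limited, so first count viable offspring from pulsed and untreated controls, each with and without males, and use those yields to decide how many worms to collect.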